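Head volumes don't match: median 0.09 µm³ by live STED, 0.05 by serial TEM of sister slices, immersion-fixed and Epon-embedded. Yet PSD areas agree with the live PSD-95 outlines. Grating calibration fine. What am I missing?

Probably the heads shrank during EM processing, though STED may also read high. Your gap is only 18% in diameter, and the grating checks neither tissue shrinkage nor section thickness.

1. Immersion fixation and dehydration can shrink heads while sparing PSDs, plausibly because watery cytoplasm contracts more than a protein scaffold. That could explain your whole gap, but it doesn't happen in every preparation, so check yours. Follow the same spines by STED before and during fixation. If they shrink, adjust buffer osmolality and try microwave-assisted fixation. This test won't reveal later dehydration losses.
2. STED may overestimate volume, especially with 2D depletion, where axial resolution remains 500 nm or worse. Blur your EM reconstructions with the measured point spread function and run them through the live analysis. If they return near 0.09, recalibrate your segmentation.
3. Sections may be thicker than assumed. Check by the cylindrical mitochondria method and recalculate, though a large error should also affect PSD areas.
4. STED may miss small spines. This matters mainly if your volumes and PSD outlines came from different populations, so compare heads at matched PSD area.

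Do the last three checks first, since they need no new tissue. If the gap survives, high-pressure freeze and freeze-substitute sister slices. Volumes approaching 0.09 would implicate conventional processing. The ratio of frozen to fixed volumes then gives your head correction, with PSDs calibrated separately. Meanwhile, report both values with their methods, and avoid scaling up the whole reconstruction, which would inflate the PSDs and necks.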